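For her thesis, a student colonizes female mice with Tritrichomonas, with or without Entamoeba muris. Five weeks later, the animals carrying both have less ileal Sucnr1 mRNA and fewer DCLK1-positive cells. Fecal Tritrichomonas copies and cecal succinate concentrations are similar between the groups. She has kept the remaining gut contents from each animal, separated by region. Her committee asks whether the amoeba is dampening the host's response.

**Question 1. Has she shown that both groups carry equal amounts of Tritrichomonas?**

She has not. Feces confirm colonization and reveal large collapses, but can miss a decline in the cecum, perhaps because they underrepresent mucus-associated protists. Succinate does not settle it either, since it follows burden weakly and can stay high when tuft responses diminish.

**Question 2. Which stored sample should she test, and how?**

She should use cecal contents, because burden there tracks ileal tuft transcripts. Ileal contents are nearer the responding cells but give failed or highly variable reactions. She should extract about 150 mg, quantify ribosomal DNA against diluted amplicon standards, and plot every mouse's Sucnr1 against its cecal copies. The evidence for this choice is narrow, so she should make the fecal plot as well.

**Question 3. What can she then tell her committee?**

If doubly colonized mice lie lower on a common line, the weaker response is associated with lower cecal burden, although suppression is not excluded. If they express less at comparable burdens, an additional mechanism deserves testing. Until then, reduced burden remains the leading untested explanation.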